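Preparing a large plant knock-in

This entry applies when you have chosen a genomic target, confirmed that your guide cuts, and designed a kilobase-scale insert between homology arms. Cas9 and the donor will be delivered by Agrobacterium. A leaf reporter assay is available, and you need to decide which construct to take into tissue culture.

1. Build promoterless, left-end forward U6 and right-end reverse U6 donors, with promoters outside the arms. One placement can fail while the other helps severalfold.
2. Infiltrate with identical nuclease and guides, and divide two-day activity by the promoterless value. Use at least three independent experiments, because leaves vary.
3. Test both ends before abandoning U6. Short transcripts may suffice, and promoterless donors may yield no lines.
4. Advance the winner, since evidence favouring the right end is limited. Without a screen, choose right-end reverse.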